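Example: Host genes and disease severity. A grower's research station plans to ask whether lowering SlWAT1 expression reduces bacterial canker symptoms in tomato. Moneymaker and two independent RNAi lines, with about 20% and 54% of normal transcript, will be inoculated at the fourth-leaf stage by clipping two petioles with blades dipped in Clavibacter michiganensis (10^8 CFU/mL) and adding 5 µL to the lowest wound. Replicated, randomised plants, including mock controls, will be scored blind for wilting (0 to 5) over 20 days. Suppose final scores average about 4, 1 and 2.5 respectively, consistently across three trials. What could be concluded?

The obvious reading is that lowering SlWAT1 reduces wilting, with stronger silencing giving more protection. Could the leftover transcript mislead us? It could hide an effect that requires complete loss of the gene, which would matter if we had found no difference or were claiming that bacterial growth was unaffected. Here, however, the question concerns lowered expression and symptoms, and partial silencing already takes scores from 4 to 2.5 and 1. Agreement between two independent lines also makes an insertion-site artefact unlikely, and the pattern repeats under blind scoring. Bacterial numbers were not measured, so they remain a separate question. The reading holds: reducing SlWAT1 expression lessens canker wilting under these conditions.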